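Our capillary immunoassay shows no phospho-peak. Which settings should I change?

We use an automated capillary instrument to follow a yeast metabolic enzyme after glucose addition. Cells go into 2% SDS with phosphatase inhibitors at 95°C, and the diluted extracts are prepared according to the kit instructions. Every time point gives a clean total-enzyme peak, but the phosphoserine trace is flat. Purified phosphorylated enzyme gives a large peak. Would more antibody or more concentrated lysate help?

Look upstream of the instrument first. A capillary assay needs a recognizable epitope just as a membrane does, and hot SDS extraction can leave a protein detectable while wiping out its phospho-signal, even when phosphatases are inhibited. Your purified enzyme shows that detection works, but says nothing about what survives cell lysis.

Choose the time point most likely to be positive, collect two pellets from that flask at 4°C, and drop them into liquid nitrogen. Extract one as you do now.

To the second, add roughly 300 µl of chilled buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100, 5 mM EDTA, 50 mM NaF and protease inhibitors. Disrupt it with 0.5 mm glass beads in three one-minute bursts, resting it on ice between bursts.

Mix this lysate with the kit's sample buffer and make two aliquots. Heat one at 95°C for five minutes, and **skip the kit's heating step for the other**. Otherwise you will have no unheated sample to compare.

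Run all three at the same protein concentration, within the instrument's linear range and buffer limits. Check that the unheated total peak resolves properly, then divide phospho-peak area by total-peak area for a relative comparison.

A peak confined to the bead samples means that your flat traces depended on preparation. If only the unheated aliquot has it, repeat the time course without heating. If both do, another feature of the original extraction is suspect. Should all three stay flat, spike your phosphorylated enzyme into pellets before lysis to assess recovery, and then think about enrichment.

Verify any new peak using a site mutant, excess unphosphorylated enzyme and phosphatase treatment, and check that tagging shifts it.

This advice rests on sparse evidence from conventional blots, and heat has not been shown to remove the phosphate. Native lysates can also retain phosphatase activity, so stay with hot SDS if it matches or beats them.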